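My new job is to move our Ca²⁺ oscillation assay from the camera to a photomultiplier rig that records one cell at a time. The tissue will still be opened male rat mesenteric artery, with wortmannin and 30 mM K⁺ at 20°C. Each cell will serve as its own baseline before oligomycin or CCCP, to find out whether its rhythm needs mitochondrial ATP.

A cell's own baseline can't tell me why it goes quiet. Oligomycin dampens this rhythm at least partly through reactive oxygen species (ROS), imitating CCCP by another route. Findings vary among labs, so I'll check on this rig.

I'll run each drug at 1 µM, with and without the mitochondrial antioxidant MitoTEMPO at 10 µM, and measure total ROS alongside superoxide. Time-matched vehicle and antioxidant-only cells must stay rhythmic. I won't count inhibition relieved beyond MitoTEMPO's own effect as ATP dependence. If any persists, I'll measure ATP.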